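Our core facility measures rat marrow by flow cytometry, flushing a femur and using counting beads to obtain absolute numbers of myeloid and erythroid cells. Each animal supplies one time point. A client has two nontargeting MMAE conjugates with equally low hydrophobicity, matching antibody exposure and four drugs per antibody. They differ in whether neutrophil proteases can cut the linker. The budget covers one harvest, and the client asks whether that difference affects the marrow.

Place the harvest on day 29, after intravenous doses of 10 mg/kg on days 1, 8, 15 and 22, and include vehicle controls. To see why, treat cell loss as an acute part tracking hydrophobicity plus a cumulative part tracking cleavage. Subtracting one matched group from the other removes the acute part. The remainder starts small, so even precise cytometry can miss it after one injection. Repeated dosing lets it grow. This model is provisional, so check for a widening gap in blood neutrophils and reticulocytes on days 8, 22 and 29.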